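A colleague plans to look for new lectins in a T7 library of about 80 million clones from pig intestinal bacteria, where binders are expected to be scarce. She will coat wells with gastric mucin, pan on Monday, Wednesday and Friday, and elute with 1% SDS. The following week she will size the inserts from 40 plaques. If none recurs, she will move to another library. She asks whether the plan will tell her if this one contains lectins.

The main weakness is the stopping rule. A fucose-binding clone at one in 10⁸ reaches about 10% on mucin only after six or more rounds. Even a steady 15-fold gain leaves it around one in 30,000 by Friday. Her 40 plaques would almost certainly lack it, and she could discard a good library.

Other lectins' rates aren't established, so she should first seed insertless phage with a known binder at several ratios, down to one in 80 million. Panning these her way, with plaque PCR after each round, will show when it reaches about 10%. If it never emerges, she should review coating, washing and elution. Rapid emergence would not guarantee the same for unknown lectins.

She should also elute with competing sugar. For the fucose lectin, 100 mM fucose enriches better than 1% SDS, and mucin's component monosaccharides are workable for unknown binders. Sugar elution does not remove the need for extra rounds. Recurring inserts will need sequencing and testing as purified proteins.

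I recommend at least six rounds, with eight on the calendar and more if her control needs them.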